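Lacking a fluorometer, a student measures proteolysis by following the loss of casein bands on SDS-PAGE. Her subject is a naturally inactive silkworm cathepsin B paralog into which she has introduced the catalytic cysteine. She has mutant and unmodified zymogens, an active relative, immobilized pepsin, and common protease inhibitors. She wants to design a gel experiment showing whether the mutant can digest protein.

Which lanes decide the question?

The decisive lanes compare casein exposed to mutant with casein exposed to identically prepared parent. Rescue means reproducible digestion that increases with processing and mutant concentration, while parent and pepsin-only lanes resemble casein alone. She should include unprocessed zymogen and the active relative, and verify that the parent matured and survived. Similar digestion by the parent suggests contamination.

When should she add the casein?

She should add it immediately after brief activation, because the mutant may consume itself within minutes. She can find the best time by sampling early and often from pepsin treatment at pH 4 and room temperature. Each sample receives 10 µM pepstatin A, is cleared of beads, and goes into casein with 2 mM DTT, initially near pH 6.

Must 10 µM E-64 protect the casein?

No. Supplying cysteine can revive catalysis without restoring normal inhibitor binding or probe labeling, whatever the readout. Requiring protection could therefore reject real activity. How often this happens is unknown, so she should titrate E-64 and repeat the parent comparison with independent preparations.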